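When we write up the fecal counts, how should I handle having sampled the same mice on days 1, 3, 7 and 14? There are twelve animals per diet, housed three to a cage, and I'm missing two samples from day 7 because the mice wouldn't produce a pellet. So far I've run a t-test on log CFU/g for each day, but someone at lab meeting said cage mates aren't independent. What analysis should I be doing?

Use a linear mixed model on log10 CFU/g, with diet, day and their interaction as fixed effects, and random intercepts for cage and for mouse within cage. Your colleague is right: cage mates share microbes and diet is assigned by cage, so your replication is really four cages per diet. The daily t-tests overstate it and also ignore the repeated sampling.

In R with lmerTest, the model is lmer(logCFU ~ diet * day + (1 | cage) + (1 | mouse), data = d). Make day a factor and give every cage and mouse a unique ID. Add (1 | cage:day) to allow for cage mates rising and falling together. Use Kenward-Roger degrees of freedom, since you have few cages, then get the diet difference on each day from emmeans, applying a Holm correction across the four comparisons. Check the residual plots, and keep cage in the model even if its variance is estimated as zero.

The two missing pellets need no imputation, because the model uses those mice's remaining days. Samples with no colonies are different, as they are below the detection limit. If there are only a few, set them to the limit and check that using half the limit gives the same conclusion. If there are many, use a censored mixed model.

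A simpler, defensible alternative is to average the log counts within each cage on each day and run a repeated-measures ANOVA on the eight cages. If you only care about overall burden, calculate one area under the curve per cage and compare four against four with a t-test.

In the write-up, give the numbers of both mice and cages, mention the missing samples, and report fold differences with 95% confidence intervals. Plot individual mice colored by cage. Some previously significant days may no longer be so, and the intervals will show how large an effect remains plausible.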